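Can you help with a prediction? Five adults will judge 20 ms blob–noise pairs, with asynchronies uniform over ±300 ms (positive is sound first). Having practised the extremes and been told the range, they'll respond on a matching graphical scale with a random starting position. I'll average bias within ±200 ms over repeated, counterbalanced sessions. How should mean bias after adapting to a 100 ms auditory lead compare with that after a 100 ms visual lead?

A bounded scale invites observers to avoid its ends, which could compress estimates towards zero. However, both adaptation conditions share that scale, and you average over a symmetric range well inside its limits. Compression could shrink the difference somewhat, but would neither create nor reverse it.

Adaptation makes the repeated asynchrony seem closer to simultaneous. After auditory-lead adaptation, test pairs should therefore look less sound-first, and after visual-lead adaptation, more sound-first. Taking bias as estimated minus actual asynchrony, mean bias should be more negative after the auditory lead than after the visual lead, probably by a few tens of milliseconds as a rough estimate, well short of the 200 ms separating the adaptors.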